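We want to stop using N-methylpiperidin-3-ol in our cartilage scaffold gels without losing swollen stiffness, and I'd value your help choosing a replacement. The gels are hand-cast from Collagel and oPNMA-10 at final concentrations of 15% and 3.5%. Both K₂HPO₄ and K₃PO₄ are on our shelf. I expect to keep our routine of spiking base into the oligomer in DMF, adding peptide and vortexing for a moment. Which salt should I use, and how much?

Order of addition makes no difference to stiffness with your current base, but it does with K₂HPO₄. That is the salt to choose, provided you change the routine, since a straight swap will give you weaker scaffolds. Combining it with the peptide first gives about the stiffness you have now. K₃PO₄ leaves gels weaker even when handled that way.

For each scaffold, use 40 µL of 0.87 M K₂HPO₄ and 160 µL of aqueous Collagel at 37.5% (w/v). Mix these two thoroughly on their own until the white solid that forms has cleared, and never for less than 30 s. Finish with 200 µL of oligomer at 7% (w/v) in DMF and a 5 s shake, and let the mixture set in a flat-bottomed glass vial.

Gelation will take about three times as long as you are used to, so allow for that. Follow with 48 hours of ambient drying, 24 hours at 600 mbar and 72 hours in phosphate-buffered saline. Update your protocol so that the oligomer always goes last, into a clear solution.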